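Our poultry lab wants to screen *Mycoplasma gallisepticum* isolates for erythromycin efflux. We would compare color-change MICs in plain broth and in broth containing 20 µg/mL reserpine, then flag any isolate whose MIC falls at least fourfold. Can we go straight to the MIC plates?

Start by growing each isolate without erythromycin at 5, 10 and 20 µg/mL reserpine, beside matched solvent and untreated controls. In *M. hyopneumoniae* (ATCC 25934 lineage, one medium), adding 20 µg/mL impairs growth, which could masquerade as efflux, while 5 µg/mL spares growth and still uncovers big shifts. Your species may differ.

If solvent wells lag, reduce or change the solvent and retry. Otherwise, confirm the highest lag-free dose with daily colony counts for 96 hours. Screen at that dose, keeping reserpine-only, solvent-only and untreated controls for every isolate.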